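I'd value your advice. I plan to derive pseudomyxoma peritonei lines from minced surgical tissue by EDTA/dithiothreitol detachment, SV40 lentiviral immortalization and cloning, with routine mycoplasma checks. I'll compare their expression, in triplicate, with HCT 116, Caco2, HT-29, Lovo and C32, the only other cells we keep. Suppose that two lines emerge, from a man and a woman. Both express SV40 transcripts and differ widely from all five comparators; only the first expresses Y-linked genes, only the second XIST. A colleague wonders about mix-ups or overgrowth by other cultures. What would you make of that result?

SV40 immortalization leaves a heritable mark, because the lentivirus integrates and the cells' descendants keep expressing its transcripts. Cloning then makes each line the progeny of one cell. Sex-linked expression gives you a separate marker, since Y-linked transcripts require a Y chromosome and XIST normally reflects an inactive second X.

So what would a mix-up have to look like? The realistic invaders are the five lines you keep, and none of those was made with SV40. If one had overgrown a culture afterwards, you would lose the SV40 signal and see a profile resembling that comparator. One could have slipped in before transduction and acquired the vector, but it should still look recognisably like its parent, and both of yours differ widely from all five.

Could the two new lines have been swapped, or could one have taken over the other? A swap would reverse the sex markers, and a takeover would give both the same pattern. Instead, each matches its own donor.

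I'd therefore read this as two distinct, immortalized lines derived from the intended patients. Each realistic route to a mix-up predicts something you don't see. STR profiling is worth recording when you bank them, as for any new line, but I'd expect it to confirm their identities, and I'd go ahead with characterising them.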